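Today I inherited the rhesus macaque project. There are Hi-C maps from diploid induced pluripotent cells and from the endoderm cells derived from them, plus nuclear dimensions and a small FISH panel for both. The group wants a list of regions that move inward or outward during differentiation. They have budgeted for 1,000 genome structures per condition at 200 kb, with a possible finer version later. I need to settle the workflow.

Since the answer is a change in radial position, I need the contacts that place whole chromosomes. My instinct would be to clear away everything below about 1%, but the faint interchromosomal entries are so abundant that their total effect is large. Relaxing to 0.008 would still skew the profiles and blur A/B segregation.

First, I will set the final interchromosomal threshold to 0.002 in both conditions and handle the intrachromosomal threshold separately. With S structures, a contact of probability p turns up in roughly S × p of them, which here means two. That is barely above what the population can represent, but it is no reason to throw the whole class away.

Second, I will feed contacts in from common to rare, finishing with 0.008, 0.004 and 0.002. Every stage gets repeated rounds of contact assignment and coordinate optimization until it converges, and I will save each result.

Third, I will run independent builds and compare radial profiles and compartment segregation. If late stages differ more than builds do, my positions remain sensitive to the threshold. I must not quit early because violations are low, as that score ignores whatever I left out.

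Fourth, I will test positions against FISH loci that I never fitted. Sensible distances within chromosomes would not prove the placement right. The basis for 0.002 is narrow, coming from idealized fibroblast simulations that leave noise and lower thresholds unexamined.

Fifth, if either library is poor in interchromosomal contacts, I will seek lamin DamID and extra FISH to use together as restraints. DamID is also worth requesting if the nuclei are flat.

Finally, the finer version will need its own calibration, as would a different population size or modeling method. I will declare one population the truth, simulate its contact map, rebuild three times at each of several thresholds, and pick one that recovers the known radial profiles.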